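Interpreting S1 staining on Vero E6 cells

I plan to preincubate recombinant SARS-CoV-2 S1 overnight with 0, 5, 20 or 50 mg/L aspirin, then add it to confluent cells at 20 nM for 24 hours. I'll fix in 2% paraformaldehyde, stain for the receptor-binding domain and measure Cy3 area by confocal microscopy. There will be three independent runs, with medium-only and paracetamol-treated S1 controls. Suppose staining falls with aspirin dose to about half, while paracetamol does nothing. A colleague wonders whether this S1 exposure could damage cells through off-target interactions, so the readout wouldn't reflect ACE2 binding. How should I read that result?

Your colleague's concern depends on damage differing between wells, yet every S1 condition gets the same 20 nM for 24 hours. That is roughly 2 µg/mL, a reasonable concentration for nanomolar ACE2 binding, and S1 lacks the machinery to fuse cells. Toxicity might fail to cancel if aspirin made S1 less harmful, but that would preserve cells and tend to increase stained area. To explain your result through cell loss, aspirin-treated S1 would have to remove something like half the monolayer, which is unlikely and would be obvious under the microscope.

The wells also differ in any aspirin carried over with the protein, which paracetamol doesn't fully control for. However, your top dose is only about 0.28 mM before any dilution, and some will hydrolyse overnight. That should neither appreciably acidify buffered medium nor injure confluent Vero E6 cells.

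Finally, the comparison assumes that your antibody recognizes treated and untreated S1 equally, although aspirin can acetylate proteins. It would need to lose about half its recognition to account for the result. That is unlikely with a polyclonal antibody, though more conceivable with a monoclonal whose epitope includes a reactive lysine. A dot blot of equal amounts of treated and untreated S1 would check it.

I would read the result as aspirin pretreatment reducing S1 association with the cells in a dose-dependent way, most likely through reduced ACE2 binding, with no such effect from paracetamol. Off-target damage is a poor explanation. Stained area after 24 hours reflects binding and retention, so report a halving of staining rather than of affinity.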